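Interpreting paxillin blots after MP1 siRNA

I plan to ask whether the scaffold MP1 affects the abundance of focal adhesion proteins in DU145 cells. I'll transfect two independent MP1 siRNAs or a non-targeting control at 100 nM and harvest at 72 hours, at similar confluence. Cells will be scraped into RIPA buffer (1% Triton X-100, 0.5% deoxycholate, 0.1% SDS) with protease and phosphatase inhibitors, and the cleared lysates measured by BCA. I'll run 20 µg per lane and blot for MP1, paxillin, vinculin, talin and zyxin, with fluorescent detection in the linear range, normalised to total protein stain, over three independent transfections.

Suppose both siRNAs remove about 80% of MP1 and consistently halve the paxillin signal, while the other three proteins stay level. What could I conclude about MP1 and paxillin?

RIPA combines a non-ionic detergent with deoxycholate and SDS, which dissolves membranes and breaks up most protein complexes. Paxillin is largely cytosolic and exchanges rapidly at focal adhesions, so it extracts readily, and the cleared lysate is a good measure of the total.

Could knockdown have moved paxillin into the discarded pellet? About half of the cell's paxillin would have to become RIPA-insoluble, while talin, vinculin and zyxin, which occupy the same adhesions and bind the actin cytoskeleton, stayed just as extractable as before. Nothing here makes that likely.

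You could conclude that MP1 is needed to maintain normal paxillin protein levels in DU145 cells, with about 80% depletion giving a roughly twofold fall at 72 hours. Agreement between two independent siRNAs makes an off-target effect unlikely, and the three unchanged proteins show that the effect is selective among those tested. The blots leave open whether regulation is direct, and whether synthesis falls or degradation rises. Paxillin RT-qPCR and a cycloheximide chase would be the natural next steps.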